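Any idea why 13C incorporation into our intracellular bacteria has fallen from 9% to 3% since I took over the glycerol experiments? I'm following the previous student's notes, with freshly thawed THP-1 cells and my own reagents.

My first suspect is extra unlabelled carbon in your reagents, especially glucose in the medium. Notes that just say "RPMI" could mean glucose-free, standard (11 mM glucose) or the ATCC formulation often used for THP-1 cells (25 mM plus pyruvate). The tracer must cross the host cell first, and in J774 macrophages even a few mM glucose can prevent labelling, possibly by inhibiting uptake. THP-1 cells may differ, so test with and without glucose. Grow them normally, then wash at infection and switch to glucose-free RPMI with labelled glycerol (20 mM is a good starting point). Keep later medium changes glucose-free, limit withdrawal to about six hours to protect the cells, and check viability.

Ordinary serum also adds glucose and glycerol that dialysed serum largely lacks. Compare your bottles with the student's order records and match them. If you infect straight from glycerol stocks, wash the bacteria twice, since just 1 microlitre of 20% glycerol per mL adds nearly 3 mM unlabelled glycerol.

Check the tracer at the same time. Singly labelled glycerol in place of uniformly labelled would give a threefold drop in average 13C excess, just as you see. A dilution error could too, and neat glycerol pipettes badly, so make the stock by weight (about 95 mg per mL of final solution for 1 M uniformly labelled glycerol).

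Next come the cells. Freshly thawed THP-1 cells can differentiate and support infection differently, and bacteria that replicate less incorporate less. Give them two to three weeks to recover, keep them below a million per mL, test for mycoplasma, and match any PMA treatment and rest period. Compare CFU just after uptake and at harvest with the old records.

Host material in the bacterial pellet can also dilute the signal. If your organism makes diaminopimelate, check its labelling, since the host makes none. Unchanged enrichment there alongside lower alanine enrichment points to carryover, which calls for cleaner separation and extra washes.

Before another infection, run one of the student's raw files through your analysis to rule out a different natural abundance correction. Then compare old and new medium recipes, each with old and new tracer if any remains, on one batch of cells. Whichever swap restores about 9% identifies the cause. If all stay low, even without glucose, try the student's cell and bacterial stocks, and ask them what they did that never reached the notes.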